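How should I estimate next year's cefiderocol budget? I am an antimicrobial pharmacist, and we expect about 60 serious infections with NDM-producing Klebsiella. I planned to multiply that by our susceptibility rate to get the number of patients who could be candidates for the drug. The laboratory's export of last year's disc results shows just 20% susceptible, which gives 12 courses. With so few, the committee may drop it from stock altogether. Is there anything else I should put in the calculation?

Cefiderocol discs often label NDM-producing Klebsiella resistant when broth testing finds them susceptible. Your 12 courses are therefore a provisional lower estimate, and the number of candidates could be several times higher.

Before the committee votes, ask the laboratory to retrieve every isolate that was not clearly susceptible and run broth microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. Specify that you mean zones below the area of technical uncertainty as well as those within it. Laboratories often retest only the latter, which can leave much of the false resistance in place.

Count minimum inhibitory concentrations of ≤2 mg/L as susceptible, subject to current breakpoints, and calculate:

Candidates = 60 × (clearly disc-susceptible isolates + retested isolates susceptible in broth)/all isolates tested.

If nothing was stored, test new isolates in broth and keep the budget provisional. Don't apply another hospital's correction, since the evidence is limited and the error probably varies with discs, agar and local clones. Some isolates will remain resistant, and laboratory susceptibility does not guarantee a cure.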